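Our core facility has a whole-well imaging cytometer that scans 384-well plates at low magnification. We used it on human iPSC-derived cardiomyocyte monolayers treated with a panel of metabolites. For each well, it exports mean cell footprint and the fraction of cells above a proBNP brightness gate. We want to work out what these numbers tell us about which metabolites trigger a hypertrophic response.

Stimulation raises NPPA or NPPB transcripts, but the gate counts only cells accumulating enough peptide, and footprint increases only if cells spread. Neither necessarily follows, so two- to fivefold induction can leave both outputs flat.

Negative calls therefore require qPCR of both genes for every metabolite at 24 hours. Each cycle doubles the product, giving fold change = 2^−(ΔCq treated − ΔCq vehicle), where ΔCq is target Cq minus the mean of two references.

Declare inactivity only if endothelin-1 and 10 nM bryostatin-1 respond and both genes' upper confidence limits across differentiations fall below a vehicle-based threshold. Check this cytometer's unproven sensitivity with bryostatin-1.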